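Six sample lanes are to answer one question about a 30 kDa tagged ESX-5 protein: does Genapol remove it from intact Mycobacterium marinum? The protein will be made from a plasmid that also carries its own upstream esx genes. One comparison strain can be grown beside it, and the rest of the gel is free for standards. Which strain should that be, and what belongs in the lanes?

Choose the construct without the esx pair, and load cells, supernatant and extract from both strains. This follows from what produces each band.

A cell band requires the protein to be made and retained. A band in TCA-precipitated supernatant requires release. An extract band requires only that protein leave the cells during 30 minutes of rotation in 0.5% Genapol X-080 in PBS at room temperature. Since the third condition does not include the second, blocking release need not empty the extract.

Indeed, for one such substrate in M. marinum, a YxxxD/E mutation removes the supernatant band and leaves the extract band. Pair deletion removes both and leaves the cell band. The two mutants look identical in the medium, which is why all three fractions are needed.

Broken cells also contribute protein, so probe GroEL. Failed secretion or extraction also empties lanes, so probe PE_PGRS. Low expression empties them too, so for this new substrate fill the spare lanes with dilutions of the intact sample. Find the dilution whose cell band matches the deletion's, and call the protein extractable when that dilution gives an extract band and the deletion gives none.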